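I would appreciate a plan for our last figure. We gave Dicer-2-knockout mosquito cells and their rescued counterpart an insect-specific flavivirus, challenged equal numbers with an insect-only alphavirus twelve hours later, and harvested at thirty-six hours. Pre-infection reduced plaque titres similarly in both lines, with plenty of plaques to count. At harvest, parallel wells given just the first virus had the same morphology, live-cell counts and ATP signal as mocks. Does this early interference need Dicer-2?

The standard analysis compares the titre reduction between lines, and its weakness is that injury can pass for interference. Cells without RNA interference may deteriorate after several days with a normally mild virus, hiding the loss of real exclusion despite equal starting numbers. Your harvest-time counts, ATP readings and morphology show that both lines were healthy, so the standard analysis is right here.

Calculate log10(challenge-only titre / pre-infected titre) within each line for every independent repeat. Plot those values, then estimate the difference between knockout and rescue with a confidence interval. In an adjoining panel, show 100 × infected ATP signal / mock signal for each line, so readers can see that the comparison is fair.

Because healthy knockouts retain the effect, you can write that Dicer-2 is not required for this early interference. The interval will show how large a partial contribution remains possible. Limit the statement to these viruses at thirty-six hours, and repeat the health measurements if you ever extend the experiment.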